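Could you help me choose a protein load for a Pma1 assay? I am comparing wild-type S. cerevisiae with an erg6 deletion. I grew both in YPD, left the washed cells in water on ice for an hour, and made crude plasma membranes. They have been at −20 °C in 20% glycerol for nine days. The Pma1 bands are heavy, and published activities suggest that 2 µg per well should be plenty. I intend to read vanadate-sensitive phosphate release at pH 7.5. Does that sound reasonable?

Make new membranes, skip the hour in water, and run the assay the same day. Your present tubes may have no detectable Pma1 activity at any convenient load. Depriving cells of glucose takes away around four fifths of it, and storing membranes frozen takes about half of what survives, glycerol notwithstanding. Neither a heavy band nor a published rate accounts for those losses.

On preparation day, put aside samples for the gel and protein assay before anything goes into the freezer. Give each strain three sets of replicate wells: uninhibited, 400 µM vanadate and 40 µM oligomycin. Your fresh, unstarved wild type doubles as the positive control.

Work out how far vanadate lowers the rate, then subtract how far oligomycin lowers it. The remainder is Pma1. Your old membranes could show a convincing vanadate response made up wholly of oligomycin-sensitive enzymes. Check that neither strain carries an oligomycin-resistant transporter variant, which would spoil the subtraction.

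For loading, multiply specific activity by milligrams and minutes to get nmol phosphate. Start with 10 µg for 60 minutes at 30 °C. Expect something like 80 nmol from Pma1 in fresh, unstarved wild type. Starved, thawed material would give a couple of nmol at best, beneath roughly 10 nmol of background. Run standards from 0 to 100 nmol, placing several under 10.

You can pilot the old tubes on that plate. If the corrected signal is no bigger than the spread among replicates, call it undetectable and rely on the new preparations. Extra incubation time builds background as well.

Treat my numbers as rough, since they rest on crude membranes from one lineage under conditions like yours. You might see considerably more with purified membranes, storage at −80 °C or an assay near pH 6. Freeze part of the new batch and reassay it to learn your own loss.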